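A treatment can damage a specimen badly and still spare the little that a detector needs. Formaldehyde kills bacteria and reacts with certain of their sugary capsules, yet antibodies can still recognise those capsules. Staining can even improve, probably because fixation stops loose material from washing away.

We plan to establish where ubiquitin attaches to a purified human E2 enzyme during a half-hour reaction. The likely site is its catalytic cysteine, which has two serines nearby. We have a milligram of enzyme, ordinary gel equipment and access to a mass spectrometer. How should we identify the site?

Any direct approach puts a delicate target through harsh preparation, but ample starting material makes partial survival useful. Like the capsule's remaining antibody sites, a few peptides retaining ubiquitin's last two glycines could suffice. Rejecting mass spectrometry would forfeit them.

In fact, an abundant cysteine conjugate can stay identifiable through boiling, gel separation and overnight trypsin digestion. Leave out thiol reductants and iodoacetamide, digest the conjugate band, and seek a 114.0429 Da addition, with fragments distinguishing cysteine from its neighbours. Check the workflow with the charged active-site serine mutant and uncharged enzyme alongside. Whereas fixation helps the capsule, heat and lengthy alkaline incubation can cost signal here. Denature scarce material in room-temperature SDS, and consider a short acidic digest before calling any site unmodified.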